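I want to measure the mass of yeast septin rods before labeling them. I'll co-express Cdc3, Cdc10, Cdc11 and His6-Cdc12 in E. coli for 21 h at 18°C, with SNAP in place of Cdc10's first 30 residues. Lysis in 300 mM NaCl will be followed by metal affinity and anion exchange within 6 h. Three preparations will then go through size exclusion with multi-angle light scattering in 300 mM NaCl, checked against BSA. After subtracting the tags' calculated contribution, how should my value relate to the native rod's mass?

The native rod is Cdc11–Cdc12–Cdc3–Cdc10–Cdc10–Cdc3–Cdc12–Cdc11. With subunits of roughly 48, 47, 60 and 37 kDa, each half weighs about 190 kDa and the whole about 380 kDa. The halves are held together by a single Cdc10–Cdc10 contact, so that is where I would look hardest at your construct.

One concern is that the 20 kDa SNAP domain could crowd its neighbours or cause aggregation. However, it folds independently, can project away from the rod, and should behave well with expression at 18°C and a quick purification in 300 mM NaCl. Bulk alone is unlikely to matter much.

The residues it replaces matter more. Cdc10 meets its partner through the NC interface, which depends on the short α0 helix just before the GTPase domain. Removing the first 30 residues takes away essentially that helix, and SNAP cannot supply its contacts. Cdc10 binds Cdc3 through its other face, the G interface, so all four proteins should still copurify in equal amounts and look convincing on a gel.

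Could the weakened halves stay paired anyway? A peak at roughly 0.05–0.2 mg/mL contains only 0.25–1 µM half-rods, so mostly intact octamers would require a Kd of around 100 nM or tighter. That is unlikely without α0, and weak pairs would separate during the tens of minutes on the column. The high salt also suppresses end-to-end association through Cdc11.

I therefore expect about half the native mass. You should see Cdc11–Cdc12–Cdc3–Cdc10 tetramers of roughly 210 kDa, or about 190 kDa after tag correction. The missing residues account for only about 3 kDa per copy, and the BSA check will look fine. To obtain whole rods, fuse SNAP to full-length Cdc10 through a flexible linker and compare it with a preparation containing untagged Cdc10. Expect about 425 kDa for that tagged octamer.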